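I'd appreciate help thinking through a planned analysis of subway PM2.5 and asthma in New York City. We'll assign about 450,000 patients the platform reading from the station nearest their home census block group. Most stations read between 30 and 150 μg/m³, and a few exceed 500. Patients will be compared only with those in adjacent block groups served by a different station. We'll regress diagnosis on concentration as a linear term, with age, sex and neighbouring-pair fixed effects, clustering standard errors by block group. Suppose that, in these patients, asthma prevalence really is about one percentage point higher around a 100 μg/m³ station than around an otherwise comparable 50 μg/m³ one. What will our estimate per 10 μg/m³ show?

Your contrast corresponds to 0.2 percentage points per 10 μg/m³, but the regression recovers that only if the slope holds at the dirtiest stations.

Consider a rider, who breathes platform air for several minutes, boards, and spends most of the day elsewhere. Her inhaled dose rises with concentration, but her chance of diagnosis need not keep pace, since susceptibility varies and particle responses often flatten at high exposures. A straight line requires prevalence to be nine points higher at 500 than at 50, roughly doubling a typical baseline. That seems unlikely.

Those stations also dominate the fit, because pairs are weighted roughly by their squared concentration difference. A pair differing by 500 counts as much as 100 pairs differing by 50. If just 3% of pairs are that extreme, they carry about three quarters of the weight. Should risk rise one point per doubling, their slope would be about 0.07, pulling the overall estimate to roughly 0.1. A plateau would pull it lower, and clustering would not correct this.

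Expect an estimate well below 0.2, plausibly 0.1 or less and possibly indistinguishable from zero, despite the real association. Fit a spline or log concentration, report the 100-versus-50 contrast directly, and refit without the extreme stations.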